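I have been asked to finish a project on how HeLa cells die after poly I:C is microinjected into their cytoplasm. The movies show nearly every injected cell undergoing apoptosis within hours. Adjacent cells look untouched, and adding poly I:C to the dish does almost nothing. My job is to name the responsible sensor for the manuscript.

My instinct is to screen cytosolic sensors, but the needle only tells me where the RNA started. Quiet neighbours argue against leakage without revealing anything about the injected cell's own endosomes. Harmless external RNA is no alibi either. TLR3 can signal through TRIF while cFLIP restrains caspase 8, becoming lethal once PKR stops translation and cFLIP decays.

Above all, I need wild-type, PKR, TRIF and double knockouts, with MAVS knockouts alongside, tracked from 3 to 24 hours. I expect partial protection without TRIF, which a late snapshot could miss, and full protection without both.

I will also inject after six hours in 20 µM chloroquine or, separately, 20 mM ammonium chloride, checking that G3BP1/TIAR granules still report PKR activity.

Then I will rebuild the response in PKR knockouts carrying gyrase B–PKR, giving 10 nM coumermycin, 5 µg/ml external poly I:C, or both. Combined survival below the product of the separate survivals would suggest cooperation.

Naming TLR3 requires its own knockout, and the route into endosomes is unknown. For now, I can write only that cytoplasmic delivery induced apoptosis.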